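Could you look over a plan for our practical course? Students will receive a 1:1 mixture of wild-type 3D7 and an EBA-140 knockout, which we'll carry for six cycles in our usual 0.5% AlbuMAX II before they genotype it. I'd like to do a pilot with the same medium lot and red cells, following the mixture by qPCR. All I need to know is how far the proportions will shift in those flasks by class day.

Your pilot will answer that. A parallel competition in human serum matters when someone wants to call a knockout's cost small in general, since AlbuMAX can conceal a disadvantage that is large in serum. You are predicting what happens in AlbuMAX flasks, so AlbuMAX is the right test.

Mix synchronized rings in duplicate and measure the knockout fraction, p, at cycles 0, 2, 4 and 6. Fit ln[p/(1−p)] against cycle number. Take the fitted value y at cycle six, and plan the class around a knockout fraction of 1/(1 + exp(−y)).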